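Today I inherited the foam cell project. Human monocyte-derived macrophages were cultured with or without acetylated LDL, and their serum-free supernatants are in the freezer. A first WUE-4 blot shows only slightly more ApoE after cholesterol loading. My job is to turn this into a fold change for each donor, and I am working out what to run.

Could loading have changed sialylation too? MTP inhibition can in hepatocytes, though I cannot assume macrophages behave similarly. Because WUE-4 underestimates sialylated ApoE even after a denaturing gel, my raw fold changes might be too small.

I need neuraminidase and buffer-only incubations of every supernatant, controls included, for an hour at 37°C. SDS goes in afterward because it can inactivate the enzyme. With each pair on one membrane, I will check linearity and the disappearance of slower bands. I will report digested loaded signal divided by digested control signal, using the mocks to reveal any bias.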